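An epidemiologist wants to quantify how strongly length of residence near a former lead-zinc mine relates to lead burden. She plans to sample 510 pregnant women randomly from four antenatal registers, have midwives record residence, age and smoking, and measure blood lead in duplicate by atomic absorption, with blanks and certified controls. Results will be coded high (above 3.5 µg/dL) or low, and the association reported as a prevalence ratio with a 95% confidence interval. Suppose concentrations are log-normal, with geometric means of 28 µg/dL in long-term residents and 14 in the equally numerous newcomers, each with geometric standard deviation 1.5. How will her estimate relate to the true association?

If you follow the lead from the mine into the women, much of it ends up in bone, and pregnancy releases some back into blood. Blood lead is therefore an imperfect measure of total burden, but your assumed twofold difference is present in the sample. It should survive collection and atomic absorption, provided she uses whole blood, since most of the lead is in red cells. Contamination or analytical losses would have to be gross to hide a gap of 14 µg/dL.

The difference gets left behind at coding. The cutoff lies ln(14/3.5)/ln(1.5), or 3.4 standard deviations, below the newcomers' log mean, and 5.1 below that of long-term residents. About 99.97% of newcomers and virtually all long-term residents will be coded high. Could splitting the data reverse the association? With equal spreads, the long-term group has the higher expected prevalence at any cutoff, so there is no systematic reversal, but here almost all the contrast disappears.

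Her prevalence ratio will be essentially 1.00 despite a true doubling of blood lead. Among 255 newcomers she expects only 0.08 low results, giving roughly a 92% chance that all 510 women are high. The usual confidence interval would then collapse or the model fail to fit.

She should analyse log concentration against residence, adjusting for age and smoking. That should give a geometric mean ratio near 2.0, with a 95% interval of roughly 1.86 to 2.15. She can report separately that virtually everyone exceeds 3.5 µg/dL and needs follow-up.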